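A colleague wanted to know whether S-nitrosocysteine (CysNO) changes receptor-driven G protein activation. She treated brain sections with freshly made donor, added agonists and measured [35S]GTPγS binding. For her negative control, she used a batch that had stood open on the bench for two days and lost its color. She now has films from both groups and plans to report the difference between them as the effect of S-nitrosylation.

Her reference may itself be active. CysNO aged this way can nearly abolish receptor-stimulated binding, even where fresh donor enhances it, as at muscarinic receptors. Fading shows only that the donor is gone. The evidence covers just one donor and aging condition, so she should test her batch as a separate treatment against untreated and pH-matched vehicle sections, across several receptors including adenosine A1. General suppression disqualifies it. To establish specificity, she should reverse the fresh effect with 1 mM dithiothreitol during labeling and reproduce it with fresh S-nitrosoglutathione.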